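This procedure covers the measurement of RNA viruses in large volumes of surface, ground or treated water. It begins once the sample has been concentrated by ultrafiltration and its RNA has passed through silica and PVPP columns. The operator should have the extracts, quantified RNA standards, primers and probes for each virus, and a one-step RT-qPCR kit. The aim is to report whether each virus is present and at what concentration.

1. **Supplement the bulk mix with T4 gene 32 protein (gp32) to 25 ng/µL and non-acetylated bovine serum albumin (BSA) to 400 ng/µL, final.** Humic inhibitors can outlast column cleanup, and BSA by itself scarcely shifts the threshold cycle in some extracts. With gp32, the signal can arrive several cycles sooner, probably through better reverse transcription.

2. Load 5 µL of template per 25 µL reaction. Prepare standards in the same mix so that they remain comparable.

3. Validate each new kit or water source, since the evidence is slight and experience elsewhere is mixed. Run spiked difficult extracts and spiked water in triplicate with no additive, BSA, gp32 and both. Retain the mix that fails least and delays least.

4. Check every extract against water using a spike of each actual target, allowing for native RNA. Clear water can still inhibit, and surrogates can understate the delay.

5. Dilute or repurify, then retest, when the delay passes about two cycles. Record still-inhibited negatives as inconclusive, because virus could have been missed.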